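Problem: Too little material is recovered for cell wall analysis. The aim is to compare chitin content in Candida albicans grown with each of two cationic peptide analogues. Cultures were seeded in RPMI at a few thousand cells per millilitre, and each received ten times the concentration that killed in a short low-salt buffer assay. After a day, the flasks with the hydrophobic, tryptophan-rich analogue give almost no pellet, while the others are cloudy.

Scaling both buffer values by one factor is customary, but it assumes equal salt sensitivity. A tolerant analogue can halt sparse cultures at its unscaled killing concentration, because fewer cells and longer exposure offset the salt. A sensitive one may need tens of times more. Pooling the tiny pellets would only compare overdosed cells with growing ones.

Instead, find each peptide's 90% inhibitory concentration by XTT under the flask conditions. Start at a quarter to a half of it, even if that is below the buffer value. Confirm substantial but reduced growth and mostly intact membranes before measuring chitin.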